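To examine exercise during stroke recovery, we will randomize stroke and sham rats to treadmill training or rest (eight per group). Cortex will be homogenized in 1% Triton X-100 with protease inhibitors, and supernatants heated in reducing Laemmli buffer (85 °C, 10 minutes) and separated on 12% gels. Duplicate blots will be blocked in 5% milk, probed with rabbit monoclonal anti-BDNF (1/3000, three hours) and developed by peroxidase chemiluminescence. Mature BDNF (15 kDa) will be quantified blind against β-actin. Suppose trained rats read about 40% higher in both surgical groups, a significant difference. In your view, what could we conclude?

Your signal reflects antibody bound near 15 kDa, so I first considered an unrelated protein. To produce this result with BDNF unchanged, it would have to bind the monoclonal, comigrate with mature BDNF and rise with training in both surgical groups. Even if it supplied half the band, it would need to rise 80%. That is unlikely, and constant background would instead shrink a real increase. ProBDNF and immunoglobulin chains run well above this position.

Rat platelets contain real BDNF, but blood occupies only a few percent of cortex, making it an implausible source of so large a rise. The denominator could also move, but actin would need to fall about 30% relative to loaded protein. Infarction might disturb actin, yet it cannot explain the same training effect in shams. Without a real increase, trained and resting rats should therefore read about alike.

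You can reasonably conclude that treadmill training raises extractable mature BDNF in cortex, in both intact and post-stroke rats, by roughly 40% given exposures in the linear range. The result does not identify the producing cells or show that BDNF drives functional recovery.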